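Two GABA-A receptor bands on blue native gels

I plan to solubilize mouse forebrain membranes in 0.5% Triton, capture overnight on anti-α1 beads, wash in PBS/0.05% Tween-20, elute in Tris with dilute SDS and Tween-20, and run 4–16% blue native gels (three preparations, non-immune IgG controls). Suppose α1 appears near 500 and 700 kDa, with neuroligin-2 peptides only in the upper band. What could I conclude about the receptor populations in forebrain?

I'll start with the sizes. A pentamer contains roughly 250 to 300 kDa of protein, and bound detergent, lipid and Coomassie can bring its apparent mass toward 500 kDa against soluble markers. The lower band therefore need not be a receptor dimer. A neuroligin-2 dimer adds roughly 200 kDa, with a little more for a small partner such as LHFPL4, which fits the gap well.

Could purification have built the upper band? A leached antibody would add about 150 kDa, but would not explain why neuroligin-2 appears there specifically, assuming the IgG controls are clean. Solubilization also dilutes the partners, probably to roughly nanomolar levels, which works against new associations. Beads concentrate the receptor again, but free neuroligin is washed away before elution. SDS-driven aggregation should give a smear or material in the well, rather than one discrete band with a plausible partner.

Breakage is more credible. Over roughly 16 hours, a complex with a one-hour half-life would vanish without rebinding, while one with a one-day half-life would be about 60% intact. The surviving upper band thus indicates a fairly stable association. Dilute SDS, largely taken up into mixed micelles with Tween, could strip some more, but wholesale disruption would also produce subunits near 50 kDa. Partial loss would inflate the lower band, although explaining all of it requires nearly every extracted receptor to have started with a partner. That seems unlikely given that receptors also occur outside synapses and inside cells.

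I would conclude that the extractable α1 receptors occur in at least two forms, a larger complex associated with neuroligin-2 and a smaller form without detectable neuroligin-2, probably the receptor largely alone. I would not read band intensities as proportions in the brain, since Triton underextracts scaffolded receptors, or equate the bands strictly with synaptic and extrasynaptic pools. A native blot of the starting extract would show whether purification shifted the balance.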